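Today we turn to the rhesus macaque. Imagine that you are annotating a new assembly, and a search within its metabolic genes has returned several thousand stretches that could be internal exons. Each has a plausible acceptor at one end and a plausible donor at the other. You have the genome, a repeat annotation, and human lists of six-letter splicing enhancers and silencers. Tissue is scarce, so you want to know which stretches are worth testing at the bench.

A quick tally of motifs within each stretch would put some of the wrong ones on top. It would praise a candidate for having few silencers even when the whole intron has few, and it would overlook one that forms a real dip in a silencer-rich region. True exons tend to be richer in enhancers and poorer in silencers than their surroundings. Most impostors resemble the intron they belong to. So we measure the difference, and it is with silencers that this pays best.

First, read the sense strand and shave three letters off each end of the candidate. Second, collect a hundred intronic letters on either side, passing over the twenty just before it and the six just after, since splice signals have their own composition. Flag any exon under 46 letters or intron under 126, where performance is unknown.

Third, choose one list and go through the three pieces one at a time, highlighting every match. A letter highlighted twice still counts once. Call the highlighted share of the candidate De, and that of both flanks together Di.

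Fourth, subtract and divide by whichever is larger: (De − Di) / max(De, Di). If nothing is highlighted, write zero. Then do the other list. Notice that equal coverage gives zero however high it is, while half the flanking coverage gives minus one half. You are looking for a plus with enhancers and a minus with silencers.

Now open that repeat annotation. Macaques carry Alu elements, and antisense copies are low in silencers whether spliced or not, so compare those candidates with Alu pseudo-exons.

Finally, remember that this approach rests on human exons. Verify it on established macaque exons and repeat-free pseudo-exons, and cross-validate your cutoffs there. Then spend your tissue on the strongest contrasts, bearing in mind that recently evolved exons may stand out only faintly.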